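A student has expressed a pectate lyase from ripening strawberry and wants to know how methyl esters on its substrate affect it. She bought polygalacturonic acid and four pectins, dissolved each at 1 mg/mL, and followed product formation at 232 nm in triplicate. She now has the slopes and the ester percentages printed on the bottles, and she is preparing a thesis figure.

The usual figure plots slope against printed ester percentage, but that credits methylation with every difference between the products, and at only one concentration.

**What else must she learn about her substrates?**

Above all, she needs their chain lengths. Lyases often run faster on shorter pectins, and size can outweigh methylation as a predictor. She should obtain number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards, watching for broad or low-mass peaks. She should also assay galacturonic acid (GalA) colorimetrically, and methanol and acetate after saponification. Their molar percentages relative to GalA are the degrees of methylation (DM) and acetylation (DA).

**How can she tell size from methylation?**

With five products, she can only compare those of similar Mn, since triplicates add no substrates. Regression needs about fifteen, including polygalacturonic acid and different products sharing a DM, but no rhamnogalacturonans. She would assay all at 0.5 mg/mL, pH 8 and 1 mM calcium, convert each predictor to z = (value − mean)/SD, and fit:

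rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

The square permits an intermediate optimum, and DA can go first if it stays under about 4%. She should confirm that DM and Mn are not strongly correlated, then refit without each pectin in turn. The link with size is correlational and not universal, so she must compare b3 with the DM terms for her own enzyme.

**When can she state a preference?**

She can do so once kinetics agree with the size-controlled result. Methylation may shift Km tenfold while moving Vmax much less, so rankings depend on concentration. She should assay three similarly long pectins near 0, 55 and 80% DM over 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Curves far from saturation yield only Vmax/Km. Her figure should show measured DM, each Mn and the concentration.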